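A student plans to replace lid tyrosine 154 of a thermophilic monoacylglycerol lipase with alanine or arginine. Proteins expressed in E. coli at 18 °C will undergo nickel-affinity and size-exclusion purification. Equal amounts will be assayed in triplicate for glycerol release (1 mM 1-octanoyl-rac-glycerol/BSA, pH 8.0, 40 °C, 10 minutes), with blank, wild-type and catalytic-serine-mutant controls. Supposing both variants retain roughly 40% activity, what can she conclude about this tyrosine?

The first place she could lose activity is in making the protein, since equal mass need not mean equal amounts of folded enzyme. For misfolding alone to explain the result, though, about 60% of each purified variant would have to be inactive. Badly folded material mostly stays in the pellet or separates as aggregate on size exclusion. A thermophilic scaffold expressed at 18 °C and assayed at 40 °C should also have ample stability to absorb one lid substitution. If both variants elute like wild type, global misfolding is unlikely. A local change in lid packing remains possible, but that would be part of the tyrosine's contribution.

The substrate then distributes between BSA, solution and enzyme. BSA lowers its free concentration, but does so equally for all the proteins. Each hydrolysis releases one glycerol, which stays dissolved and is not consumed by the lipase, while the blank and serine mutant account for background glycerol and contaminating hydrolases. The remaining concern is substrate running low within ten minutes, which would hold back wild type most and flatter the variants. At modest conversion this is minor, and she can check it directly by comparing the glycerol released with the 1 mM supplied. It would not create a false defect.

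She can conclude that tyrosine 154 contributes to efficient hydrolysis of this substrate but is not essential for catalysis. A 2.5-fold reduction is modest, roughly 0.6 kcal/mol in apparent activation energy, whereas losing a core catalytic residue usually costs orders of magnitude. Neither a small side chain nor a large charged one fully replaces it, which fits a supporting role in lid packing, movement or substrate positioning. A single substrate concentration cannot distinguish these or separate a change in Km from one in kcat. Saturation kinetics and a phenylalanine variant would be the next steps if she wants the mechanism.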